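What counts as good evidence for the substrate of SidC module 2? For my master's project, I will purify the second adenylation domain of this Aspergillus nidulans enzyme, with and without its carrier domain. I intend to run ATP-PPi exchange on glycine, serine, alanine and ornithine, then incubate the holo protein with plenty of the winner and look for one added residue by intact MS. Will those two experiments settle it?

As planned, both will mislead you. In vitro, this domain gives no exchange signal even though it is functional and activates glycine. With excess glycine, the module also attaches several residues within minutes, so the single addition you are looking for is hidden.

Screen your four candidates by hydroxylamine trapping. Exchange depends on adenylation running backwards, and in this domain that step may be absent or simply too slow for a short assay with little enzyme. Trapping should help either way, as it captures the forward product as a hydroxamate that forms a coloured iron complex.

Make one solution of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM amino acid, and another of 100 mM Tris, 20 mM ATP and 20 µM enzyme, both at pH 8.0. Combine 150 µL of each and hold at 30 °C for 16 h. Stop with 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl. Spin at 17,000g for 5 min, then read 200 µL at 540 nm against blanks. Expect glycine to give the signal.

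Should all four stay blank, repeat them next to a known active domain with its substrate. A signal from that control alone is your reason to go back to the construct and panel.

For MS, set up two reactions with the holo protein that includes the carrier domain. In the first, use 100 µM protein with 200 µM each of glycine and ATP in magnesium-containing buffer for 10 min at 25 °C. This largely restores the single shift of 57 Da, which is glycine minus water. In the second, use 1 mM glycine and 5 mM ATP, and expect multiples of 57 Da. You need this one because the first understates the module's real chain-building activity.

Base your assignment on trapping and the 57 Da shift, and report the excess-glycine spectrum beside them as evidence of chain building.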